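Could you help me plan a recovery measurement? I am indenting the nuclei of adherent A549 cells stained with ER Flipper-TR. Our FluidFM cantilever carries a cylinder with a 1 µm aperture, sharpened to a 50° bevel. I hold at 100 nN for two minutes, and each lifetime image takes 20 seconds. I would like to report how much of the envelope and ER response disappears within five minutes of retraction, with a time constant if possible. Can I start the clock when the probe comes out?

Yes, you can. Retraction becomes a doubtful starting point when a pyramidal tip leaves a deeply indented nucleus, because that appears to add stress and push lifetime higher still. You have a sharpened cylinder, after which lifetime ordinarily stays level or drops slightly. Treat retraction as unloading and run a normal recovery analysis.

1. Record a baseline for each cell before contact. Image some untouched cells on the same schedule to follow drift.

2. Approach at 1 µm/s and save the force curve. Cylinders tend to puncture at around 10–50 nN, so describe your measurement as recovery after probable puncture.

3. Image throughout the two-minute hold. Keep that duration and the retraction speed identical between cells, so that all share a loading history.

4. Retract, call that moment time zero, and image immediately. Continue for five minutes, assigning each frame the time of its midpoint.

5. Outline the envelope, ER and contact site separately. Fit the photon decays by two-exponential reconvolution, fix the short component within each image and use the long one.

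6. Calculate the loading response as the last lifetime in contact minus baseline. The fraction recovered is the last lifetime in contact minus the five-minute lifetime, divided by that loading response. If the ER response is barely above noise, give absolute differences, since the ratio will be unstable.

7. Where there is a clear decline, fit L(t) = P + A × exp(−t/T), where P is the plateau, A the amplitude and T the recovery time constant. Inspect the residuals. If the trace hardly falls, report that recovery is too slow to time within your window.

8. Summarize the values per cell, with their spread across independent dishes. Call the result lifetime recovery, because the dye senses lipid packing and reports tension only indirectly.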